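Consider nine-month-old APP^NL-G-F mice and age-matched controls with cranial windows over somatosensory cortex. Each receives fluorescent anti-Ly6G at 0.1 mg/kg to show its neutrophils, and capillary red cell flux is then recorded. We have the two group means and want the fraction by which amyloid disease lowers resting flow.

Let untreated flows be M in mutants and C in controls. Labelling raises them by fractions a and w, so the observed deficit d satisfies

1 − d = M(1 + a)/[C(1 + w)].

The untreated deficit is therefore

1 − M/C = 1 − (1 − d)(1 + w)/(1 + a).

Identical injections cancel only if a = w. Yet even non-depleting doses can raise mutant flow alone, probably by weakening neutrophil adhesion, making d too small. Evidence is sparse and varies between laboratories, so measure a and w yourself, recording before and after injection in both genotypes with vehicle controls.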